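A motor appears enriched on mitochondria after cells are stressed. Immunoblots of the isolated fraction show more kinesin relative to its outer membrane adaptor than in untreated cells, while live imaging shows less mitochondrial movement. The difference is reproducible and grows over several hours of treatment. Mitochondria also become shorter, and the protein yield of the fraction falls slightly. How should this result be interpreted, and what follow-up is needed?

The likeliest explanation is that the adaptor is being lost, which raises the ratio without any kinesin being recruited. Stress can trigger PINK1/Parkin-dependent degradation of Miro, which would fit the progressive arrest and accompany fragmentation. Miro loss normally releases kinesin, so any that remains may be attached another way or sit on contaminating membranes.

I would follow up in this order:

1. Requantify kinesin and adaptor separately from the existing blots, against total protein. Then repeat against matrix markers such as HSP60 and citrate synthase, since TOM20 and mitofusins can also be degraded. Falling adaptor with steady or falling kinesin means there is no enrichment.

2. Blot whole lysate, cytosol and mitochondria in equal cell equivalents at about 0, 1, 3 and 6 hours. Loss from the lysate suggests degradation, while a shift to cytosol suggests release. Look for higher bands too, because ubiquitination can deplete the main one.

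3. If the adaptor falls, add 10 µM MG132 during a short treatment, including an inhibitor-only control, and blot for phospho-Ser65 ubiquitin. Rescue by PINK1 knockdown would implicate that pathway. Restoring the adaptor may not restore movement, since arrest can precede degradation.

4. Check whether the fraction has changed. Shorter mitochondria pellet differently, and either this or mitophagy could lower the yield. Probe for ER, lysosomes and tubulin, and confirm by immunocapturing mitochondria or imaging endogenous kinesin.

5. If kinesin really rises per mitochondrion, test whether it is inactive or overpowered by anchoring, for example through syntaphilin in neurons. Measure membrane potential and ATP, check microtubule integrity, and track lysosomes in the same cells. If they stop too, suspect a general transport failure.

Until kinesin rises against an independent marker, report this as an increased kinesin-to-adaptor ratio with reduced motility. Reproducibility doesn't establish recruitment, because adaptor loss would be equally reproducible, and the amount of bound motor says little about its activity.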